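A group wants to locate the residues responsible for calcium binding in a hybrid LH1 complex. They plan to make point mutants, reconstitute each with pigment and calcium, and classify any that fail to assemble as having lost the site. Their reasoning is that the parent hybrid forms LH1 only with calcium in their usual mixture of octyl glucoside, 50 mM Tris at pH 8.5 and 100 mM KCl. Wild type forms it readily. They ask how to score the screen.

**1. What must be settled before any mutant is scored?**

They must learn whether the parent assembles without calcium at low salt. Half the sum of each ion's molarity times its squared charge gives their buffer an ionic strength of about 0.115 M. Roughly half that can conceal weak assembly. A slightly destabilized mutant could therefore look blank despite an intact site, while the salt-tolerant wild type gives no warning.

**2. How should the assay change?**

They should work near 0.02 M by omitting KCl and using 4.35 g Tris base plus 2.21 g Tris hydrochloride per litre, without titration. After diluting the detergent to form B820, they should chill each matched pair to 4 °C with no addition, with 5 mM CaCl₂, and with 15 mM NaCl as an ionic strength control.

**3. What should the score be?**

If the parent now assembles without calcium, they should score calcium's fold enhancement of LH1 relative to free pigment. Losing that enhancement marks a candidate residue, though it does not prove lost binding. The salt threshold is poorly established, so they should check it with a salt series on the parent.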